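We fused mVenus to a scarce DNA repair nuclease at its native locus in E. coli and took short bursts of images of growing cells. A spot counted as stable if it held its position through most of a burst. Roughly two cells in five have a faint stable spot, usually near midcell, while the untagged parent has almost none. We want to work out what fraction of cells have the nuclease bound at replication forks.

Spots arise from binding or from background, and unfused fluorophore alone can give stable, fork-like spots in roughly 30% of cells. Untagged cells miss this background. Labs' results differ, so measure its frequency, b, using mVenus alone under the nuclease's expression signals.

Let p be the fraction with specific spots and f the fusion's score. A spotless cell escapes both sources, so, assuming independence, 1 − f = (1 − p)(1 − b). Hence p ≈ (f − b)/(1 − b).

Claim fork association only if f reproducibly exceeds both b and the non-replicating score. Otherwise, report it as undetected, at a limit calibrated with subunits of known stoichiometry.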